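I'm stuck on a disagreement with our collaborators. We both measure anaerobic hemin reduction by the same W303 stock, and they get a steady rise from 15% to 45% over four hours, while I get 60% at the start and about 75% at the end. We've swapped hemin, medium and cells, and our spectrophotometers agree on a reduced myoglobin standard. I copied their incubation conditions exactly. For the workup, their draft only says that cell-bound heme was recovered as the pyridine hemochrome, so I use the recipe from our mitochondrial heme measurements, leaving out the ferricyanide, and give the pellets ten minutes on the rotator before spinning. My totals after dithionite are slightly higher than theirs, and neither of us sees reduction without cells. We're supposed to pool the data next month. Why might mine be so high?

Your workup is probably reducing the hemin. Total heme reagents often contain 40% pyridine, which on intact yeast makes the ferrous signal climb, probably by lysing cells and releasing reductants. Ten minutes of mixing would add to that. It wouldn't matter in a mitochondrial total heme assay, but here it would explain the high start, compressed rise and clean cell-free controls. Your higher totals also fit a more thorough extraction.

Extract with 10% pyridine in 0.2 M NaOH for one to two minutes, which should give a stable signal despite the alkali. Spin immediately, then bring only the supernatant to 20% pyridine. To confirm the cause:

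1. Get their exact protocol, including pyridine and NaOH concentrations on the cells, any buffer, and time from reagent addition to reading.
2. Split one time-zero sample and extract with your reagent or 10% pyridine for 1, 3, 10 and 20 minutes, reading immediately after spinning. A percentage rising with time or pyridine strength implicates the workup. Reread the first extracts too, since reduction may continue after clearing.
3. Add ferric hemin to an extract of cells that never saw hemin. Any reduction there is an artifact.
4. Run both workups on the same zero and four-hour samples. Include a pre-reduced heme spike without excess dithionite, since oxygen could also be lowering their values.

If these show nothing, exchange raw spectra and compare calculations. Ferric heme also absorbs at 557 nm, so a simple before/after ratio reads high unless you subtract the oxidized contribution.

Agree on the shortest, mildest extraction that gives good recovery, and rerun your series before pooling. I wouldn't subtract an offset, because the artifact depends on how much ferric heme remains.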